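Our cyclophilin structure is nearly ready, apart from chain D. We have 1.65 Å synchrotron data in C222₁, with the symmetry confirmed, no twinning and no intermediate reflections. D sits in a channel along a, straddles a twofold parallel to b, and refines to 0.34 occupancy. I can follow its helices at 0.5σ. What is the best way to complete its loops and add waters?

An averaged crystal like yours can be represented by an ordered cell three times longer. Use that cell, because low contours leave D mixed with its mate.

Triple a, add two translated copies of each ordered chain, and place D once without clashes, all at full occupancy. Reindex to (3h, k, l). Be sure to extend your free-R flags over the missing reflections, since REFMAC5's calculated replacements are what separate the densities. They also bias the map, so validate each rebuild, and keep the copies identical. Finish by collapsing to the original cell, setting D and its waters to 0.33, and refining once before deposition.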